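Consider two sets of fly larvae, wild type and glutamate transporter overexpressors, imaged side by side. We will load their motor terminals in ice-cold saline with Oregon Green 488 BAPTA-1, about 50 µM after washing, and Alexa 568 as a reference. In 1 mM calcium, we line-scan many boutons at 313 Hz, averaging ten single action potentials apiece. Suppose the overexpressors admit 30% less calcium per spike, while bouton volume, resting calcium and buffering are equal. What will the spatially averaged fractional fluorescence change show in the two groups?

Oregon Green BAPTA-1 brightens when it binds calcium, while Alexa 568 is insensitive to calcium and lets us compare loading. Calcium entering during a spike spreads through a bouton within milliseconds, and most of it binds to buffers, including the dye. The spatially averaged rise in free calcium therefore depends on the amount admitted, divided by bouton volume and buffering capacity. With those equal, and with equal resting calcium setting the baseline fluorescence, we can attribute a difference in ΔF/F to influx.

We should ask whether this high-affinity dye could saturate and hide the difference. That would require a single spike to raise calcium well above its dissociation constant, roughly 200 nM in solution and often higher in cytoplasm. Such concentrations occur beside open channels and during trains, but for one spike in 1 mM calcium we expect a bouton-wide rise of roughly one to a few hundred nanomolar. As an illustration, with a dissociation constant of 400 nM and resting calcium of 80 nM, rises of 150 and 105 nM would occupy about 24% and 18% of the dye that was free at rest. A 30% smaller rise then gives a signal about 25% smaller, which is only mild compression.

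The dye also adds buffering, lowering and prolonging the transient, but it does so in both groups. Our scans come every 3.2 ms, fast enough to capture a signal that decays over tens of milliseconds or longer, and averaging ten spikes at many boutons reduces the noise.

We therefore expect a clearly smaller peak ΔF/F in the overexpressors, roughly 20–30% below wild type, with a similar decay time course.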